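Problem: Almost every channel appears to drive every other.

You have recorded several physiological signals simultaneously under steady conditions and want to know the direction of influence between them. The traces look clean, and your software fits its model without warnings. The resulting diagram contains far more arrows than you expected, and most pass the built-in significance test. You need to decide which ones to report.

Recompute the network with a nonlinear measure before trusting any arrow. Granger causality, the directed transfer function and partial directed coherence (PDC) can invent links across a network when only a few couplings are nonlinear. A likely reason is that other channels stand in for the inputs a linear model cannot express. Phase shuffling also breaks these stand-in relationships, so it offers no protection.

**Run the cross-check.** Use partial mutual information on mixed embedding (PMIME), with a maximum lag spanning every credible delay. For each target, keep selecting the lagged variable with the greatest conditional mutual information (MI) about its future, estimated by nearest neighbours. Stop at an insignificant gain. Score each driver as MI(future; its selected lags | other selected lags)/MI(future; all selected lags), and draw an arrow for each nonzero score.

**Rebuild the linear network.** Fit a multivariate autoregressive model at the order minimising the Bayesian information criterion. From coefficients A_m and sampling rate fs, obtain A(f) = I − Σ_m A_m exp(−2πifm/fs). Test PDC(j→i) = |A_ij(f)|²/Σ_k|A_kj(f)|² against 100 or more phase-randomised surrogates.

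**Compare them.** A much denser PDC network with very different edges suggests nonlinearity. Distrust all of it, including the apparently linear parts, and prefer PMIME for nonlinear or chaotic systems. Density alone proves nothing, since real networks can be dense.

**Consider frequency-specific coupling.** PMIME can perform poorly when influence is restricted to a band, so disagreement has more than one explanation. PDC does relatively well if such coupling is linear, though it may miss slow links. If it is also nonlinear, report the network as unresolved.

**Verify the fix.** Evidence for this advice is narrow, and laboratories report mixed results. Generate about 100 realisations each of known linear, quadratic and band-limited networks with your data's length and spectra. Count detections for every possible edge, and confirm that false ones stay near or below your significance level.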